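Control mice in optogenetics are meant to show normal behaviour: they receive the light but lack the protein that responds to it. Yet light during a maze task's delay and test can erase their preference for a new arm, possibly through distraction. A real memory deficit then becomes invisible. In general, when the control procedure mimics the effect, finding no difference tells you little.

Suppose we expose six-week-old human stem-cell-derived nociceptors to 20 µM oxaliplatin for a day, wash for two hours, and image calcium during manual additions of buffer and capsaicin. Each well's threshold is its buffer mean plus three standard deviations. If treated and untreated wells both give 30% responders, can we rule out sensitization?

Once again a sham defines normality, and a sham with its own activity narrows the gap. Buffer is our light. Its arrival is a mechanical stimulus, to which treated neurons can respond even after washout. The mechanism differs from the maze, since these responses do their damage by raising a threshold, but equal percentages could still conceal real sensitization.

We need to stop genuine buffer responses from setting the bar. Choose one maximum threshold, between the noise in pooled untreated buffer recordings and clear agonist signals. Let each well keep its mean plus three standard deviations only up to that maximum. Then compare again, reporting separately the percentage of cells that exceed the maximum on buffer alone.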